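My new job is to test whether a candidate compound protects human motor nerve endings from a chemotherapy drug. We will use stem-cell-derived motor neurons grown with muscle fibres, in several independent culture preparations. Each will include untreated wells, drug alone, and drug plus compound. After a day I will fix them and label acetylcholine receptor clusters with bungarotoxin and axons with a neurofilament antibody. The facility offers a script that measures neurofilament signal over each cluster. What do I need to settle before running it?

The main thing is what a damaged ending looks like here. If it vanishes, signal should serve. If it breaks into stained pieces, the script might pass it as healthy, and I could discard a useful compound.

That failure is known from mouse diaphragm sections, with one software method, six hours after anti-GM1 and complement in a strain with complex gangliosides only in neurons. Judging shape reveals protection there that signal can miss. Fragments probably retain enough signal to fool the measurement, though a real decrease buried by variable staining, thresholds or few animals hasn't been excluded. Whether my cultures behave that way is unsettled, so I'll check before trusting the script.

First, I'll write down the categories. Normal means distinct, continuous branches. Fragmented and absent both count as abnormal, and brightness earns a broken ending no credit.

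Second, I'll stain and image drug-exposed and untreated wells together, keeping below saturation.

Third, I'll choose clusters with only the bungarotoxin channel showing, aiming for at least 100 per condition in each preparation. That number is just a practical choice. Some clusters in culture never receive an axon, so the untreated wells must supply my baseline.

Fourth, I'll classify the endings under coded filenames. If untreated ones often look fragmented, my handling or definitions need fixing before I continue.

Fifth, I'll run the script on the very same endings and compare its readings across the three categories. That tells me whether it overlooks damage, but leaves the reason open.

Sixth, I'll confirm equal chemotherapy exposure with and without the compound, and set the results beside any contraction measurements.

If fragmented and absent endings both read clearly apart from normal ones, I'll keep the script. If many fragmented ones read as normal, I'll score everything blind by shape and compare 100 × normal ÷ total scored, using independent preparations as replicates.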